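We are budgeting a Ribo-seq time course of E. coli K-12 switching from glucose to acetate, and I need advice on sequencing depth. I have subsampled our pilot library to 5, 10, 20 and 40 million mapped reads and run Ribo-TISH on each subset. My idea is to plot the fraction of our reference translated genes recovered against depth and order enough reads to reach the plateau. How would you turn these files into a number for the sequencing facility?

Your plateau is only useful if the vertical axis measures whole genes. With bacterial reads, Ribo-TISH tends to return small pieces from within them, and even a tiny in-frame piece ends at the reference stop. A curve based on stops or any overlap could level off while few genes have been recovered at anything near full length.

At every depth, run this on coding coordinates and divide by the size of your reference set:

`bedtools intersect -u -s -f 0.7 -r -a reference.bed -b subset_calls.bed | wc -l`

This makes gene and call each cover 70% of the other, a reasonable though unoptimized cutoff. Draw two more curves using 0.01 and 0.9.

If the three run close together, budget from the 70% plateau. If the loose curve sits far above the others, examine some genes that only it counts. Nested fragments persisting at 40 million reads would warn you that buying more may not help. In that case, rerun the subsets with DeepRibo or REPARATION, redraw all three curves, and budget from that caller's 70% curve, allowing for reads lost before mapping.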